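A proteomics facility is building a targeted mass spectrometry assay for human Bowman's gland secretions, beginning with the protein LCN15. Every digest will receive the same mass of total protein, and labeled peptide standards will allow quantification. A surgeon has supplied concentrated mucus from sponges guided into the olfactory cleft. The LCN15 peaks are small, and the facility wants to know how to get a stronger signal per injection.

Suppose a fraction f of the collected protein comes from olfactory mucus, which carries a units of LCN15 per microgram. The remainder is respiratory and carries a much smaller amount, b. A digest of mass m then contains:

LCN15 = m[fa + (1 − f)b].

The starting concentration appears nowhere. With m fixed, collection helps by raising f. Even a perfectly guided sponge can have low f, probably because olfactory tissue lies in deep patches among respiratory lining. Saline pooled in the cleft can reach those patches, and its dilution cancels, giving around tenfold more LCN15 per microgram.

Therefore, ask donors to kneel face down with their foreheads on the floor. Deliver 1 mL of saline at 37°C into one nostril, wait a minute, and collect the outflow when they stand. Snap-freeze it in liquid nitrogen for storage at −80°C.

Estimate b from respiratory mucus sponged from the nostril for ten minutes. Enrichment is then (LCN15/m)/b. The anatomical explanation is untested and support extends only to LCN15, so for additional targets, try both collections in opposite nostrils and keep the more enriched.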